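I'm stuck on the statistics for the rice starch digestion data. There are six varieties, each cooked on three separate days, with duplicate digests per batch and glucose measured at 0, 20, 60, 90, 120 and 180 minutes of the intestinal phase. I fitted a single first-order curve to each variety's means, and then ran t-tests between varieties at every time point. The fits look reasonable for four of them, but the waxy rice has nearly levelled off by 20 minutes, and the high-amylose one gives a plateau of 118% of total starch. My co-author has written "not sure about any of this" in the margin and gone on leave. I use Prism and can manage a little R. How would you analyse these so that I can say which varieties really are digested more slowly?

I'd compare varieties by area under the digestion curve, with the cooking batch as your replicate. Convert glucose to percentage of starch digested (multiplying by 0.9, after subtracting blanks), average the duplicates, and calculate one area per batch. That gives 18 values, with no curve fitting needed.

In Prism, run a one-way ANOVA with Tukey's comparisons, matching by day if all six varieties shared cooking days. Report differences with 95% confidence intervals. Drop the t-tests, since 90 comparisons invite false positives.

Area reflects both speed and extent, so support "slower" with the percentage digested at 20 minutes and with rate constants. Fit each batch separately, allowing a nonzero start if there was oral digestion, and compare log k in the same way for the four well-behaved varieties.

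The waxy rice is too fast for your sampling, so report it as largely complete by 20 minutes. The 118% probably means the high-amylose curve is still rising, leaving both plateau and k poorly determined. Report its measured 180-minute value, and use a fit capped at 100% only as a sensitivity check. If measured values also exceed 100%, check your blanks and total starch assay.

Should you run more digests, adding 5, 10, 240 and 360 minutes would help pin down both awkward varieties.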